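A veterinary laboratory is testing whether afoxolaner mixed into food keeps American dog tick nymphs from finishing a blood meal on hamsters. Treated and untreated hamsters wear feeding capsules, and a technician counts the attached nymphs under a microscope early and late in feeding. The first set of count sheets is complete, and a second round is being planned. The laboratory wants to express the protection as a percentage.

**1. Can the drop between the two counts show how many nymphs fed?**

It cannot do so reliably. Microscopy can miss feeders, dead ticks stay attached to treated hosts, and late or newly visible ticks offset those that leave. A steady count can therefore hide successful meals, making the drug look better than it is. Subtracting only engorging ticks also fails, because some die and shrivel in place. If the counts did not fall, report that there was no net detachment and that completed feeding was not measured. Do not report 100% efficacy, even with a caveat.

**2. How should the second round be run?**

Apply equal numbers of nymphs to about ten treated and ten concurrent control hamsters per time point. House each in its own wire cage over water, with a way for detached ticks to leave the capsule. Search the water twice daily from infestation until no live ticks are feeding, recording flat and replete (fully fed) ticks separately.

Calculate efficacy as 100 × (C − T) / C, where C and T are the mean replete counts per control and treated hamster. Hold those ticks through molting, then repeat the calculation with adults per hamster to capture delayed deaths.

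**3. What checks does that percentage need?**

Treat the hamster as the replicate and state how many yielded replete ticks, since one poorly dosed animal can supply every survivor. Measure plasma drug in each treated hamster and compare it with that animal's yield to locate the protective level. Confirm that every control yielded replete ticks, and compare the fraction of applied ticks accounted for in each group, because unequal losses can bias efficacy.

Nymphs are easier to see than larvae, so the size of the counting error is uncertain here. Check it by comparing attachment counts with recoveries on the same hamsters. Capsule results do not establish field efficacy.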